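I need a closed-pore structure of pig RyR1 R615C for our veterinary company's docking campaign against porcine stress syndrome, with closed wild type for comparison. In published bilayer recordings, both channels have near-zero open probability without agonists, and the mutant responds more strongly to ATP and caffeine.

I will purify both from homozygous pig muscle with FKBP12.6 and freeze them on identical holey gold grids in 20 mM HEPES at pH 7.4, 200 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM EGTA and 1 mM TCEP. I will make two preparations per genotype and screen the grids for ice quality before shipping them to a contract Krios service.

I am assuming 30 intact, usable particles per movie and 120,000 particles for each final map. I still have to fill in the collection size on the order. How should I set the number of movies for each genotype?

Dividing 120,000 by 30 gives 4,000 movies per genotype, but that counts every usable particle toward the closed map. An intact channel with an open pore will pass my quality filters and still be useless for this purpose. The number I need is 4,000 divided by the fraction that ends up in a single closed class.

The bilayer recordings make it tempting to set that fraction near one for both. EGTA should remove calcium activation, there is no ATP or caffeine in the buffer, and FKBP12.6 should favor closure. Homozygous animals also rule out mixed tetramers. However, those recordings describe channels in a membrane, and mine will be in CHAPS with a trace of lipid, in a thin film just before freezing. I have no measurement of the closed fraction there.

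Nor do two open probabilities near zero imply equally stable closed states. One channel could be far from opening and the other fairly close, with both looking silent. The stronger agonist response suggests that R615C has less margin, so losing the bilayer could shift it into open or intermediate conformations while leaving wild type mostly closed. Identical grids and buffer would not prevent that, both preparations could reproduce it, and ice screening would not reveal it. Even with the pore shut, a more mobile cytoplasmic shell could split the mutant among classes.

If half the mutant particles qualify, 4,000 movies would leave me with 60,000, and the weaker map would be the very one we need for docking. I am fairly confident that wild type will be mostly closed. I am much less sure about the mutant, and one half is only a budgeting guess.

I will order a provisional 5,000 movies for wild type and 8,000 for R615C, which allows for closed fractions of 80% and 50%. As a precaution, I will ask the service to classify the first 2,000 or so from each genotype, focusing on the pore, while the grids are still available. The order will let me revise the totals from the measured closed particles per movie, stopping when each reaches 120,000.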